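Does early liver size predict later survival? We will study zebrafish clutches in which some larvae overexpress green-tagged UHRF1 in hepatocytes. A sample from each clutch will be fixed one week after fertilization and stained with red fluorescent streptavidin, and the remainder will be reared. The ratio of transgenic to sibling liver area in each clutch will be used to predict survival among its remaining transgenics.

A ratio taken straight from the stain could mistake unlabelled liver for missing liver and carry that error into the survival model. These transgenics can lose streptavidin signal by one week while their siblings retain it. The signal depends on endogenous biotin, and its loss probably reflects a decline in specialised hepatocyte functions. Dropping unstained larvae is no remedy, since a clutch with no stained transgenics would have no ratio.

The numerator will therefore be mean transgenic left lobe area traced from the green tag. The denominator will be mean sibling area traced from streptavidin. The two labels yield comparable areas in five-day transgenics, although the tag may omit altered tissue at one week.

We will stain both groups together at five days and at one week, record how many livers lack stain, and compare each label with an outline from a nuclear counterstain. Survival will be modelled on the tag-to-stain ratio, with both labels reported. If neither label agrees with anatomy, we will build every ratio from anatomical areas.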